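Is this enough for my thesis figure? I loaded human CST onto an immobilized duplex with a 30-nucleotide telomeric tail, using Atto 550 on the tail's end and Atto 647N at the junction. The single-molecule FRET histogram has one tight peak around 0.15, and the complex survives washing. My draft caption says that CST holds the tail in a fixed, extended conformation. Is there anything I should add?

Make two more constructs with the acceptor about four and eight base pairs into the duplex, leaving the donor alone. Compare individual traces from all three under identical conditions, each against its own baseline.

Your tail could be looping to a spot away from the junction dye. A few base pairs move that dye along and around the helix, which can reveal much larger excursions. Surviving a wash does not rule out motion. Until you have compared positions, say only that you detected no close tip-to-junction approach at your time resolution.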